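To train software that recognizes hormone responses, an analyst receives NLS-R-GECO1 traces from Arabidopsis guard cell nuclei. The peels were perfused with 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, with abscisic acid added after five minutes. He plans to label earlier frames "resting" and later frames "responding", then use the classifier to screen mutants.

The 20 µM CaCl₂ stands out, because it can drive nuclear fluctuations despite the high potassium.

**What is wrong with the labels?**

Both classes may contain buffer-driven peaks, so unresponsive mutants could pass as responders.

**Which recordings does he need?**

He needs peels opened in full buffer, then imaged without added CaCl₂ during both baseline and hormone treatment.

**What should precede training?**

Since the evidence is narrow, he should compare full-length vehicle recordings in both buffers, confirming that omission quiets nuclei, and check that wild type remains responsive to hormone.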